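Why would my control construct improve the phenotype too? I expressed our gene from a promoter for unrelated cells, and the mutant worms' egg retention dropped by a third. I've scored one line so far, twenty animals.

With one line and twenty animals, the drop could easily be chance or a quirk of that line, so repeat it before interpreting it. These are the causes I'd consider, likeliest first.

1. The difference reflects staging or that particular array. Egg counts rise with adult age, and transgenic worms that grow slowly or make fewer eggs can look rescued. Score three independent lines, about 30 animals each, blind and at a fixed time such as 30 hours after late L4. Include array-negative siblings, a marker-only line, wild type and your intended rescue, and repeat on another day.

2. The construct leaks into the relevant cells. Multicopy arrays often do, at levels too low to see with a reporter. If several lines improve, inject five to ten times less construct and try a second unrelated promoter, with single-copy insertion as the fallback. Rescue by promoterless cDNA would also point to leak.

3. The gene really can act from other cells. This is plausible if its product is secreted or helps make a secreted signal, especially if rescue persists at single copy. A tissue-specific knockout would then show where it is normally needed.

While counting, note the stages of the retained embryos. Real rescue gives fewer and younger embryos, whereas a worm that just makes fewer eggs still holds late-stage ones.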